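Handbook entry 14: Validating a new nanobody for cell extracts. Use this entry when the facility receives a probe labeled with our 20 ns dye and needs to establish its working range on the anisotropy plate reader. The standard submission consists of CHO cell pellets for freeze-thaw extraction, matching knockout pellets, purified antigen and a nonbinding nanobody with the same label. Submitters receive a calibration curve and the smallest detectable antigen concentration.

1. Freeze-thaw three times at 50 million cells per mL in PBS, 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free inhibitors. The next step requires free magnesium.
2. Incubate with Benzonase for 90 minutes at 37 °C. **Never substitute a harder spin.** DNA and RNA stay dissolved and can hinder probe rotation, imitating antigen and consuming range that subtraction cannot return.
3. Centrifuge for 20 minutes at 20,000 × g and 4 °C to pellet debris. Read 10 minutes after adding probe.
4. Run the nonbinder in buffer and in extract incubated with and without enzyme. Digest further until readings stabilize. Record the decrease as nuclease-sensitive background, because its mechanism is unconfirmed.
5. Immunoblot the supernatant, since warming can damage antigen. Use colder digestion if necessary.
6. Investigate any leftover offset with probe-free extract, then test nonspecific binding. Optics come second because nucleic acids are the likelier cause.
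7. Prepare subsaturating standards in digested knockout extract, holding total extract constant and subtracting the nonbinder. Report 3.3σ/slope, taking σ from digested blanks so that the limit describes the finished assay.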